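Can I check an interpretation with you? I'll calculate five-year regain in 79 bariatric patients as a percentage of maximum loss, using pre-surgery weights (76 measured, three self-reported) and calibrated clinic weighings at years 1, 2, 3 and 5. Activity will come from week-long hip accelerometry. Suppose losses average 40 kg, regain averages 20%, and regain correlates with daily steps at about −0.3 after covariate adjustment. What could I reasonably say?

Pre-surgery weight enters the denominator of percentage regain, so the three self-reports could introduce error. For someone who loses 40 kg and regains 8 kg, however, even a 5 kg misreport changes 20% regain only to about 18% or 23%. Shifts that small in three of 79 patients would move the mean by roughly 0.1 percentage point and barely affect the correlation.

Scheduled weighings can also miss the true lowest weight, somewhat understating regain. Weight usually changes slowly near that minimum, and the missed amount would have to track activity substantially to create the association. It is enough to define maximum loss from the lowest recorded weight.

A reasonable statement is that patients regained an average of 20% of their maximum observed loss by year five, roughly 8 kg, and that more daily steps were modestly associated with less regain after adjustment. A correlation of −0.3 accounts for about 9% of the remaining variance, with a rough 95% interval of −0.5 to −0.1. This observational association does not establish that walking prevents regain, since regained weight may also reduce walking.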